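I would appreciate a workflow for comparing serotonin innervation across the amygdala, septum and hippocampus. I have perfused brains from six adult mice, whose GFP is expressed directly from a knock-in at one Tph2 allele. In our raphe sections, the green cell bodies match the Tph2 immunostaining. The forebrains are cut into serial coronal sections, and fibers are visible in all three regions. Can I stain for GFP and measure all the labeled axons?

Yes, you can. Fiber-by-fiber confirmation of transmitter identity matters when GFP comes from an injected Cre-dependent virus, which enters neighboring non-serotonergic neurons and can express there without Cre. Your GFP is driven by the endogenous Tph2 locus, so there is no vector to leak. Your raphe staining provides the usual validation for such a line.

1. Choose evenly spaced sections through each region, beginning at a random section and covering the same anatomical levels in every mouse.

2. Stain for GFP with a fluorescent secondary antibody and add a nuclear counterstain. Process the animals together, including a wild-type section to show background. Check that fine fibers are visible through the depth you intend to sample.

3. Outline each region using the counterstain and an atlas, so that bright fibers do not influence the boundaries.

4. Collect confocal stacks at systematically spaced positions within each outline. Keep the objective, step size and detector settings constant, and avoid saturation.

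5. Trace all GFP axons, or segment and skeletonize them. If you automate this, compare several stacks with manual tracings, including both dense and sparse fields.

6. Note the fiber morphology. Winding, varicose axons suggest a terminal field, while smooth, straight ones suggest fibers passing through. Report obvious bundles separately.

7. Divide total axon length by sampled tissue volume to obtain one density for each region in each mouse. Compare regions within animals, treating the mouse as the unit of replication, and plot all six values.

Describe the result as the serotonergic innervation of each region. Because this reporter labels serotonin neurons throughout the raphe, the measurement pools their contributions and does not say which nucleus supplies a given fiber. That suits the comparison you want to make.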